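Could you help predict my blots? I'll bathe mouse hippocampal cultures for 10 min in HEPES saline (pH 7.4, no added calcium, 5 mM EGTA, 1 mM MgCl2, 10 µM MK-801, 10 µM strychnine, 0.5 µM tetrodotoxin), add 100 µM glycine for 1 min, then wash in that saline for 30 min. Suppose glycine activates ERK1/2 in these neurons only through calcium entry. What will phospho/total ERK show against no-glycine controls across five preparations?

Let's start with what calcium is available to enter. With none added, we have perhaps a few to tens of micromolar from contamination and carryover. At pH 7.4, 5 mM EGTA takes that down to roughly nanomolar or below, less than resting cytosolic calcium. EGTA strongly prefers calcium, so 1 mM magnesium barely weakens it. We also wash in the same saline, so calcium never returns before lysis.

We might worry that MK-801 needs open channels, and that ten minutes in tetrodotoxin and magnesium could leave some NMDA receptors unblocked. That is plausible, but an unblocked receptor still has essentially no calcium to carry. The same holds if glycine depolarizes the cells through another route, because voltage-gated calcium channels face the same depleted bath.

Next we should ask what about forty minutes without calcium does to the baseline. It may drain stores and shift basal ERK phosphorylation, probably downward as activity is silenced. Our no-glycine controls spend the same time in that saline, so the shift affects both groups. It could make the phospho bands faint and the ratios noisier, but it would not create a glycine effect.

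If glycine activates ERK1/2 only through calcium entry, we therefore expect phospho/total ERK to match the controls, with normalized values scattered around 1.0 across the five preparations and total ERK unchanged. A reproducible rise under these conditions would count against the calcium-only assumption.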